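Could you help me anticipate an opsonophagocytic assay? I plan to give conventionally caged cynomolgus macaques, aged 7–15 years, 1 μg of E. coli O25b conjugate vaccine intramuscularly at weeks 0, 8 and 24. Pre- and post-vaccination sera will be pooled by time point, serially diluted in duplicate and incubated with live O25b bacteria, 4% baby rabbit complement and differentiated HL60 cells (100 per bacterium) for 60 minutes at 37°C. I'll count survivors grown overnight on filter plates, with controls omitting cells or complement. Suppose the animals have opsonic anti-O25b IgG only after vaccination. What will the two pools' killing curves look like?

This assay counts killing driven by any antibody that opsonizes the strain, so I would first ask what else is in these sera. Conventionally housed macaques aged 7–15 have carried E. coli for years and will have antibodies to outer membrane proteins, LPS core and perhaps capsule. Long O chains shield some of those targets, but often incompletely, and with active complement and 100 phagocytes per bacterium, modest opsonization can give substantial killing. One strongly reactive animal can also make the whole pool active.

Your controls won't distinguish this background from the vaccine response, because both depend on cells and complement. It is present in both pools, but that doesn't make it harmless. As a rough illustration, vaccine antibody with a titer of 1,000 would be obvious over a background of 50 and barely visible over a background of 2,000.

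Test individual baseline sera before pooling. If they kill, adsorb both time points with an O-antigen-negative derivative of your strain, and confirm that purified O25b polysaccharide inhibits the remaining activity.

With unadsorbed sera, I would expect both pools to kill at low dilutions, with killing fading as you dilute. The post-vaccination curve will extend to higher dilutions to the extent that anti-O25b activity exceeds the background, and the curves could nearly overlap if that background is strong.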